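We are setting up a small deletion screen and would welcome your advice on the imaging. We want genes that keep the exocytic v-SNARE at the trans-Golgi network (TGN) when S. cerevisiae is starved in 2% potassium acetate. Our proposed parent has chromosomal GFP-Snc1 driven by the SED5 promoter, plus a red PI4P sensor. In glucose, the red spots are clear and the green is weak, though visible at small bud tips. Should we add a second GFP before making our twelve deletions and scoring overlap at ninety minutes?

A second GFP will not help, and you should rebuild the parent before deleting anything. In acetate, low-level GFP-Snc1 is diffuse in almost every wild-type cell, so your control would already look like a hit. Its paralog Snc2 retains bright puncta under the same conditions. Your red marker would also fail, because starvation lowers Golgi PI4P and the sensor detaches.

1. Fuse a single GFP to the N-terminus of Snc2, using the SED5 promoter at the SNC2 locus. This change matters most. Keep Snc2 green, as it is dim with mCherry.

2. Replace the sensor with an integral membrane protein. I suggest Drs2 followed by three mCherry copies, although N-terminally tagged Tlg2 also works for the early TGN. A peripheral substitute such as Sec7 would need its own validation in acetate.

3. Examine the new parent during growth. You should see about five TGN spots per cell. Snc2 should label internal structures and the necks of large buds, with only occasional surface staining.

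4. Starve it and image early, at ninety minutes, and later, stopping by about three hours. Expect Drs2 to condense into one to three enlarged foci. Roughly a tenth of cells may have none even without a deletion.

5. For each channel, divide the number of cells with foci by the number examined. Then measure Pearson correlation within cells. Confirm that Snc2 and Drs2 actually coincide, because the expectation rests on each overlapping with Tlg2.

6. Acquire stacks through the whole cell at intervals of about ten seconds. Overlap changes as compartments mature, so one frame can mislead. Use the same schedule for the mutants.

Run your old Snc1 parent beside the new one during setup. The paralog difference is unexplained and has only been established in one background and starvation medium, so verify it before committing to twelve strains.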